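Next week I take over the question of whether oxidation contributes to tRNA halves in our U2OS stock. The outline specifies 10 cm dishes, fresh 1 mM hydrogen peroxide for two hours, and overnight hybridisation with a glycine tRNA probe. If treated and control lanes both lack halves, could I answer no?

That would mean judging a contribution from the final product alone. Something that helps a product accumulate stays invisible until something else starts making it.

Peroxide inhibits RTCB, the ligase that probably rejoins nicked tRNAs, but cutting starts only when RNases leave their inhibitor RNH1, which peroxide doesn't detectably cause. Blank lanes could therefore hide a real effect of oxidation, and my "no" would be unjustified. Arsenite provides release alone, but the antioxidant N-acetylcysteine (NAC) doesn't block it, so swapping to that wouldn't settle things.

I need 100 µM menadione for two hours, since it does both jobs and NAC abolishes its halves. Given the conflicting results from other labs, I'll check this here with vehicle, 5 mM NAC and menadione plus NAC, then confirm with a non-thiol antioxidant. I'll also probe the peroxide RNA for precursor tRNA-Tyr fragments, which should expose any hidden RTCB inhibition.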